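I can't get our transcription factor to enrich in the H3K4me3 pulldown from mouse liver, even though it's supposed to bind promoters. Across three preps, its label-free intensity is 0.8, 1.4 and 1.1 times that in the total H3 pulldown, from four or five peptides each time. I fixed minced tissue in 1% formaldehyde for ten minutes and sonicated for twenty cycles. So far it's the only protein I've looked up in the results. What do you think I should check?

Look up known promoter proteins in the results you already have: TAF1, TAF3, other TFIID subunits, RNA polymerase II, PHF8 and BPTF. Your ratios amount to no enrichment, but one protein cannot tell you whether the experiment worked.

1. If those are also flat, suspect the pulldown. Run ChIP-qPCR at Actb and Gapdh promoters against a gene desert, expecting at least tenfold enrichment, and check decrosslinked DNA for 200 to 500 bp fragments. Long fragments blur the comparison, and liver shears much better after Dounce homogenisation and nuclear isolation. If the size is fine but enrichment is poor, titrate or replace the antibody. If qPCR is good, check the MS normalisation against histone H4 and look for heavy metabolic enzyme background.

2. If they are clearly enriched, the pulldown works, and your factor probably has no overall preference for H3K4me3 chromatin. Many liver factors bind promoters but have most of their sites at enhancers. Check published liver ChIP-seq, or compare H3K27ac and H3K4me1 pulldowns.

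3. If histone readers enrich but promoter factors such as SP1, NRF1 and YY1 do not, suspect poor capture. Try 2 mM DSG for 30 to 45 minutes before formaldehyde.

If you only need to show promoter binding, ChIP-qPCR of the factor itself at known targets is more direct.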